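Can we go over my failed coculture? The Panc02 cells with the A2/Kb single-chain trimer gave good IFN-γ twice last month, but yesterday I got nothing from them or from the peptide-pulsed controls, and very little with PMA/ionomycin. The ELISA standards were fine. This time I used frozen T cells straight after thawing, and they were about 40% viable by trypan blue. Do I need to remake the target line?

No, I wouldn't remake it. The peptide-pulsed controls failed too, and PMA/ionomycin, which bypasses both the target and the TCR, barely worked. With good standards and 40% viability, that points to the T cells. Even the survivors of a poor thaw often respond weakly when used immediately.

For the repeat, I would do the following:

1. Thaw another vial quickly at 37°C, preferably from a different freeze. Dilute promptly into warm medium and spin at 300 g for 5 to 10 minutes. DNase helps if the cells clump.

2. Rest the cells overnight at 1 to 2 million per mL in your usual medium, with about 20 to 50 IU/mL IL-2 if they were expanded in it.

3. Recount in the morning, since more will have died. Aim for at least 70% viability, using a density gradient or dead cell removal kit if necessary, and wash out the IL-2.

4. Plate by live count at the ratio that worked last month. Include trimer targets, pulsed and unpulsed controls, T cells alone and PMA/ionomycin from a fresh aliquot. Run fresh T cells alongside if you can.

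If PMA/ionomycin is still weak after resting, abandon that frozen batch and prepare fresh cells. If it recovers but pulsed targets remain negative, check TCR expression by multimer staining and allow another two or three days of recovery. Only if pulsed targets work and the trimer line fails would I suspect the line, and then I'd stain for A2 and thaw an earlier passage first.

If other vials also thaw at 40%, look at how they were frozen and whether they spent long at minus 80°C. Next time, freeze the cells while they are growing well, at around 10 million per mL in 90% serum and 10% DMSO. Use a controlled cooling container and move them to liquid nitrogen the next day.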